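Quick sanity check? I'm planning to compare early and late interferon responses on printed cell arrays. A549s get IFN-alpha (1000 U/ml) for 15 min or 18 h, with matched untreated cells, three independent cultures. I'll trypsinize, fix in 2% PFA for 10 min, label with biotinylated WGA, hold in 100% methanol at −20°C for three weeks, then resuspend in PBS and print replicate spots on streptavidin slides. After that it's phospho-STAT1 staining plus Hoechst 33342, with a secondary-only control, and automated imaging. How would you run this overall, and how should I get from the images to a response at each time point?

Your signal is antibody bound to whatever phospho-STAT1 survives until staining, so the three weeks in methanol deserve a thought. Storage would have to strip most of the epitope to hide a strong early response. That is unlikely, since PFA has crosslinked the protein, phosphatases are essentially inactive in cold methanol, and this is a standard way to store cells for phospho-STAT staining.

Trypsinization matters more because the cells are still alive. A few minutes adds appreciably to a 15-minute treatment and allows some dephosphorylation, but it would probably take tens of minutes of warm handling to lose most of the signal.

Without any response, you would still see autofluorescence and nonspecific binding, and the secondary-only control captures only part of that. Untreated cells are therefore your real baseline. Total STAT1 also rises by 18 h, so slight binding to unphosphorylated protein could mimic a small late response. A good phospho-specific antibody makes this minor, and a phosphatase-treated array would check it.

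I'd run it as planned, with a brief, identically timed trypsinization, a cold quench and immediate fixation. Print all conditions from a culture on the same slide, use anti-pTyr701 with a directly fluorescent secondary, and image at one non-saturating exposure. Segment nuclei on Hoechst, exclude clumps and debris, subtract local background, and measure mean phospho-STAT1 intensity per nucleus. That is more dependable than a nuclear-to-cytoplasmic ratio, because rounded cells leave only a thin rim to measure. Take the median per spot, average the spots within each culture, and report treated minus time-matched untreated, giving three values per time point. Expect a strong nuclear increase at 15 minutes and a much smaller one at 18 h, as negative feedback damps signalling.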